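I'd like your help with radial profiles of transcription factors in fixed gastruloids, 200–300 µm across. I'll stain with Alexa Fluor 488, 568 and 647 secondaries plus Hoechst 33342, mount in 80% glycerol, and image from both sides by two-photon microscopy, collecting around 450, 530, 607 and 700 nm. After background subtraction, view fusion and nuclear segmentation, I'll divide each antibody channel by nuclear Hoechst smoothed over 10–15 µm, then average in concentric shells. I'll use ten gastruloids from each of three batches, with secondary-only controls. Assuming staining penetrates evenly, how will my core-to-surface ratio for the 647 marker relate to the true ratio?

Dividing by Hoechst works only if both signals fade equally with depth, so I need to compare their losses. Surface nuclei can be viewed through little tissue, whereas the core lies 100 to 150 µm deep from either side. Excitation losses largely cancel if the dyes share an excitation wavelength. Emission losses do not, because light at 450 nm is scattered and absorbed more than light at 700 nm.

Could that difference be negligible? Glycerol reduces scattering, and two-photon detection collects some scattered light, but 80% glycerol clears dense tissue only partly. To keep the error below 10%, the attenuation coefficients would have to differ by less than about 0.1 per 125 µm. As a rough illustration, effective decay lengths of 150 µm for blue and 300 µm for far red leave 43% and 66% of the signals at 125 µm. A uniform marker would then appear about 1.5 times enriched in the core.

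Fusing views cannot remove this, since the centre is deep in both. Smoothing preserves the Hoechst depth trend, secondary-only controls measure background, and every gastruloid shares the bias.

I therefore expect your core-to-surface ratio to overestimate the true ratio, plausibly by tens of percent and more in larger gastruloids. This could create central enrichment or flatten real peripheral enrichment. I would image a uniform nuclear label in the 700 nm channel alongside Hoechst under identical conditions, measure their ratio against depth, and correct each view before fusion. Normalising to a spectrally close reference would also help.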